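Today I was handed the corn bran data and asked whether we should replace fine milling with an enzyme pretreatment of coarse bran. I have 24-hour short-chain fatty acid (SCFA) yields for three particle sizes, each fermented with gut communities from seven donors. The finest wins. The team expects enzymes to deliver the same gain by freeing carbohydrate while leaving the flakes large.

Ordinarily I would treat the whole milling gain as improved nutrient access, but that assumes particles act only as food. Inert particles can nudge SCFA upward too, particularly small ones, even after 24 hours in 5% glucose. Enzymes that leave the flakes large might miss that share.

I need washed beads in our three sizes, at several masses spanning 0 to 500 mg per 2 mL, with the same seven donors. I must feed these cultures and their bead-free controls equally, or low output could fool me into seeing no effect. I will use 5% glucose and also a dose that approximates the bran yield.

Next I will fit SCFA ~ bead size + bead mass + (1 | donor) and compare size effects at similar surface area, using 6 × mass / (density × diameter) for the beads. That gives only a rough physical share. Other groups' findings are inconsistent, so I need our own estimate. If it is appreciable, I will lower the enzyme forecast before recommending a switch.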